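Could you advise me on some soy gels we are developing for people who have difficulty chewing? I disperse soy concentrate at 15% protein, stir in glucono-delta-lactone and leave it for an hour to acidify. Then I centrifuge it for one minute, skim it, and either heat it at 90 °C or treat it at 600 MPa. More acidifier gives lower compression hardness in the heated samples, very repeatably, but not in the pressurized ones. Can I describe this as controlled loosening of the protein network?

Hold off on that description. During the hour's wait, acid may create a fragile gel that keeps its air despite centrifuging. Heating coarsens trapped bubbles and pressure makes them smaller, which could produce your pattern every time.

First, check the mixture just before spinning. A ratio of loss to storage modulus below one signals that air may be stuck.

Then make the comparison that matters most. For every dose and process, put hardness beside a photograph of the cut interior and the set gel's storage modulus, which is usually less affected by holes. Measure it on a roughened plate at 1 rad/s, within the linear range found by a strain sweep. Your wording is reasonable if modulus and hardness decline together in gels without visible voids. If the modulus is maintained while the interior grows more porous, report that defects are suspected.

In that event, degas before gently adding the acidifier and look for fewer voids and restored hardness. Treat this as a test, since the control is unvalidated, soy may behave differently from pea or lentil, and coarse aggregates could also soften it.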